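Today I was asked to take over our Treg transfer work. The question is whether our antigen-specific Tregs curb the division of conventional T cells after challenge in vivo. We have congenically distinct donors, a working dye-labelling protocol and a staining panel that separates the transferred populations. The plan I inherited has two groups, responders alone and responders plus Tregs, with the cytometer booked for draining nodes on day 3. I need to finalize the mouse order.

What would that booking actually tell me? I would see only the responders that had stayed put. Controls export their divided cells, while Tregs seem to keep them in the node, and the Tregs themselves may start dividing a day late. I could find higher counts and dimmer cells with Tregs and wrongly conclude that they help the response. Correcting for precursors would not bring the missing cells back.

So the order has to cover a time course. Five mice per group on days 3, 4 and 5 makes thirty. First I will pilot responders alone, and move those days if they miss the first divisions, the appearance of cells in the spleen or the emptying of the node.

The other big change is the organs. I want draining node, spleen, a non-draining node and the challenged tissue, each with counting beads so that I get absolute responder numbers after gating out Tregs.

For each organ and day I will overlay the dye profiles and compute the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. I will skip it wherever undivided or divided cells are too sparse to fit. Beyond roughly nine divisions the dye is uninformative, so similar late profiles could hide suppression. Annexin V and a viability stain will address death. If the response is Th1, I will add CXCR3, since low tissue counts might reflect homing.

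My rule is to read everything side by side. Divided cells piling up in the node while spleen and tissue run short would suggest retention, especially if that node keeps filling as controls drain. Fewer cells across sites, brighter dye and unchanged apoptosis would support reduced proliferation.

The case for retention is indirect and may not carry over to our challenge. I will budget for both groups on daily FTY720, starting just before challenge, and verify that almost no divided responders reach the spleen. That comparison is not established, but a deficit that persists would be hard to explain by exit.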